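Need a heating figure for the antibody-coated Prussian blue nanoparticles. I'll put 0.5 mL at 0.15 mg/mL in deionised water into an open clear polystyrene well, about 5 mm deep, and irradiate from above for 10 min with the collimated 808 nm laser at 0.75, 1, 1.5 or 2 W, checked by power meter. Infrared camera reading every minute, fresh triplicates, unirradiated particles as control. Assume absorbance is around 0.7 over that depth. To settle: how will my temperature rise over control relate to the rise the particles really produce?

My control receives no light, so any direct laser heating of the water or plastic will be credited to the particles. I need to see how large that share is. An absorbance of 0.7 means the suspension captures about 80% of the beam. Water absorbs roughly 2% per centimetre at 808 nm, so 5 mm takes about 1%, and less when particles compete for the light. Clear polystyrene absorbs very little, and the base receives only the transmitted fifth.

At 2 W, I therefore have roughly 1.6 W going into the particles against 0.01–0.02 W into the water. The background would need to be about ten times larger to matter. An irradiated water blank would probably warm by around a degree or less, while the suspension rises by tens of degrees.

I also wonder whether the camera's surface reading represents the sample. Evaporation cools the surface, while illumination from above preferentially warms the upper layer. These partly offset each other, and I'd expect differences of a few degrees at most against a much larger rise. Evaporation will also flatten the hotter curves, but that is real heat loss from this well, so doubling the power need not double the final rise.

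I expect your rise over the unirradiated control to closely match the rise the particles really produce, with direct laser heating adding only roughly 1–3%. You can use it as the heating figure, quoted with the concentration, volume, power and open-well geometry.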